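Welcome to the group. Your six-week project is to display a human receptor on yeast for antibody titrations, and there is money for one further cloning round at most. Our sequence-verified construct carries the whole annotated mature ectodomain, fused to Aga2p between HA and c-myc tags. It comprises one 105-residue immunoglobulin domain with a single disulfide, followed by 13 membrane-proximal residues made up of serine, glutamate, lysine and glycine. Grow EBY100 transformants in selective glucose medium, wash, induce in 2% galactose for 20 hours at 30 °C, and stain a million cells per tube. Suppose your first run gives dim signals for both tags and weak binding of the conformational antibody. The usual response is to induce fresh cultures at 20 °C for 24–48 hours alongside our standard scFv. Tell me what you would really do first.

Dim staining for both tags means little fluorophore per cell, which could reflect scarce fusion protein, few induced cells or poor staining. Weak binding of the conformational antibody adds little, because even a perfectly folded receptor binds little antibody when little is displayed. The question is whether anything points to a fault that cooler induction could not repair.

Proteolysis in the membrane-proximal segment is one candidate. However, that segment lacks the arginine of the preferred Kex2 sites, and with the usual arrangement of Aga2p, HA, insert and c-myc, a cut there would remove c-myc while leaving HA bright. Masking of a tag by the domain or its glycans would also tend to affect one tag more than the other. A poorly chosen boundary could cause retention in the endoplasmic reticulum, but these 13 residues are hydrophilic, with no cysteine to mispair with Aga2p and no resemblance to a transmembrane remnant. They should behave much like a linker, and the immunoglobulin domain is complete. Trimming them would spend the only cloning round without a reason.

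Residual glucose, tired galactose medium, plasmid loss or weak detection reagents could each dim everything together. The wash makes glucose carryover unlikely, and the standard scFv, grown and stained in parallel, would expose a shared problem with medium or reagents. That leaves inefficient folding and export at 30 °C as the leading explanation, though an unproven one. Lower temperature often helps disulfide-containing domains pass secretory quality control, and trying it costs only a few days.

The usual response is therefore very likely the right first step, although rescue is less certain. Induce fresh cultures at 20 °C alongside the standard scFv, and stain at 24 and 48 hours for both tags and the conformational epitope. If antibody binding rises with c-myc in the displaying population, proceed to titrations with the existing construct and leave the cloning round unspent.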